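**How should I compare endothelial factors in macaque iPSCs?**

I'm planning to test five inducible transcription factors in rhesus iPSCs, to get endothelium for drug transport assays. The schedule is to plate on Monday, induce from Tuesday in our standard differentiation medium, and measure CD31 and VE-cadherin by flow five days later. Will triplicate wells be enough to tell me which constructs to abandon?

Test every construct in several base media, with and without day 2 replating, before abandoning any. Triplicates measure one condition precisely, but cannot show whether that condition is holding a factor back.

Human pluripotent cells show how much can be missed. Depending on the factor and line, replating can turn a few percent VE-cadherin positivity into almost half, or a change of base medium can triple conversion. That isn't established for rhesus cells, so check yours directly.

Split one batch per construct across your standard medium, LaSR basal, mTeSR and plain DMEM/F12, keeping maintenance history and added growth factors the same. Two days into induction, dissociate and reseed half the wells in each medium. Give every condition an uninduced control. On day 5, count cells and gate VE-cadherin, CD34 and CD31 separately. Where only the percentage improves, call it better purity.

Adopt whichever condition helps each construct. For those still weak, confirm expression and try other densities, longer induction and FGF2. Abandon the ones that are expressed and stay weak through all of that.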